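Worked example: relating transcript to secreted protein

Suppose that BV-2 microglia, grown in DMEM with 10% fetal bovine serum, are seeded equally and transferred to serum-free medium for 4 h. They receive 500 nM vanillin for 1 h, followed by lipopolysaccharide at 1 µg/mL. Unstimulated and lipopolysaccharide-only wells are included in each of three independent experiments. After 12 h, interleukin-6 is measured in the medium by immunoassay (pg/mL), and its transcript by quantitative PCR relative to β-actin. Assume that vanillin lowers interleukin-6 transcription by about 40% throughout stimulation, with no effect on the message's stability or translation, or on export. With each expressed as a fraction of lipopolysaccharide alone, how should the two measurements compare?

The transcript measurement is a snapshot at 12 h, whereas protein in the medium accumulates over the whole stimulation. These could diverge if inhibition varied with time, but here transcription is scaled by 0.6 throughout. With message stability unchanged, the induced transcript curve is scaled by 0.6 at every point. With translation and export unchanged, the secretion rate and its accumulated total follow by the same factor.

Toxicity could lower secreted protein by reducing cell number, while normalisation to β-actin would largely hide that loss from the PCR result. An appreciable gap would require vanillin to remove a substantial share of the cells, however, and 500 nM is orders of magnitude below its usual cytotoxic range. Any stress from serum withdrawal is shared with the lipopolysaccharide-only wells.

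Interleukin-6 made before stimulation could pull the protein ratio towards one. Resting BV-2 cells make little compared with those given 1 µg/mL lipopolysaccharide, and even an unaffected background of 5% of the total would only move the ratio from 0.60 to 0.62. The unstimulated wells will show its size.

The two measurements should therefore agree within experimental error, with both transcript and secreted interleukin-6 at about 0.6 of lipopolysaccharide alone.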